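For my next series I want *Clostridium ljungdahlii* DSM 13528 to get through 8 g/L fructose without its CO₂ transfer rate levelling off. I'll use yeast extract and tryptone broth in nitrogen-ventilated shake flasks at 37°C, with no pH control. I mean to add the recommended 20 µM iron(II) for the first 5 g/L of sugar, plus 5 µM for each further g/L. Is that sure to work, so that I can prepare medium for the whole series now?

Most people would begin by scaling up the iron just as I intend, and it is the right first attempt. The sum is 20 + 5 × (8 − 5) = 35 µM, or about 14 mg/L ammonium iron(II) sulfate hexahydrate.

The firm part is what happens at 5 g/L fructose. There the plain broth runs short of iron, and 20 µM removes the plateau and roughly halves batch time. More sugar probably needs more iron, but the extra 5 µM per g/L is only a starting estimate, so I need a pilot. Simply finding no fructose at the end won't do, because iron-limited cultures get there too.

1. I'll make a small batch of 8 g/L medium from the ingredient lots reserved for the series.
2. I'll set up duplicate flasks with no added iron, 20 µM and 35 µM. The middle pair will tell me whether the plateau returns at the usual dose.
3. I'll inoculate all six from the same actively growing preculture.
4. I'll record CO₂ transfer rate and sample regularly for OD, pH and fructose until every flask has finished.
5. I'll look for an exponential climb followed by a steep drop as the sugar disappears. A brief early dip doesn't count against a dose, since it occurs with enough iron too. A lasting flat stretch with sugar present does.
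6. If iron brings an earlier finish or a higher OD, I'll confirm the effect with iron(II) chloride.
7. If 35 µM shortens the plateau further without removing it, I'll try more. If extra iron makes no difference and the plateau stays, I'll test buffering, product inhibition and other nutrients.

I'll prepare only the pilot medium now, and make up the rest with the dose that keeps the rate rising until the fructose is gone.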